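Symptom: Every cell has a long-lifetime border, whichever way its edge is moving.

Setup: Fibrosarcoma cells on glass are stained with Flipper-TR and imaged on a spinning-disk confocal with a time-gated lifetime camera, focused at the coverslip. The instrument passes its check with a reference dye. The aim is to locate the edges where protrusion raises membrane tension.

Likely cause: Glass-adhered membrane reads about 0.25 ns shorter than free membrane. At the outline, the optical slice includes free membrane curving upward, which best explains a 1–2 µm rim that needs no actin activity.

Remedy: Plot lifetime against distance from the outline, reaching at least 10 µm where possible. Subtract the profile of shape-matched, actin-arrested cells (8 µM jasplakinolide, 5 µM latrunculin B, 20 µM Y-27632). Without that control, omit the outer 2 µm from slope fits. Attribute tension to protrusion where a roughly linear decline continues beyond the rim.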